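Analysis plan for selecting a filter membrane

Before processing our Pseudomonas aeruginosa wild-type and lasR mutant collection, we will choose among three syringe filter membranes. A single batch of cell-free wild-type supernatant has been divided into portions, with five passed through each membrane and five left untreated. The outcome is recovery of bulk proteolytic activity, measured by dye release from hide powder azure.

The hide assay will be used as proposed. Casein and elastin are needed when classifying isolates against lasR genotype, where hide can make deficient strains appear intact. Here every portion comes from one supernatant and only bulk recovery is at issue, so that problem does not arise. We will convert blank-corrected A595 to activity using dilutions of untreated supernatant, keeping within the responsive range. Recovery will be filtered activity divided by untreated activity, and membranes will be compared on their mean recovery and its uncertainty.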